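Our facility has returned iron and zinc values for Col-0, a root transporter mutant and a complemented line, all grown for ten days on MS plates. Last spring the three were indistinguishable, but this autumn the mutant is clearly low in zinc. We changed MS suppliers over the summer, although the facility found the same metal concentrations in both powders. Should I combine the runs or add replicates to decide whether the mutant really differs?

Seedling metal content depends on the chelators in a medium as well as its metals, and genotypes can respond to them differently. Your facility's analysis could not see citrate, which a supplier may include even though standard MS has none. Citrate can pull iron down and leave a susceptible mutant with something like half the control's zinc. Combining runs would blur such an effect, and extra replicates would not explain it.

Request both full ingredient lists. Next, build MS from single salts and pour versions containing 0, 50 and 100 µM citrate at pH 5.7. Grow your three lines on these and on both powders together. Take three or more pools of around 200 seedlings for each combination on day 10. Add a later harvest if you can, because older seedlings may differ even without citrate.

Express each metal relative to Col-0 and fit genotype, citrate and their interaction. Support for this explanation is still thin, so check whether the new powder's citrate concentration, if any, recreates the autumn result. If so, report a conditional phenotype.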